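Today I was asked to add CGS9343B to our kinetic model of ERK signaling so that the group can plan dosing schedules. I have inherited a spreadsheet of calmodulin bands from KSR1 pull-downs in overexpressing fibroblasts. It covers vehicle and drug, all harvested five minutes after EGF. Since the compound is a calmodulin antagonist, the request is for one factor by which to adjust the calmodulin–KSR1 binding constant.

I can't choose that parameter yet. EGF itself quickly releases calmodulin from KSR1, and this drug can block the release while sparing resting binding. Fitting only stimulated samples could therefore give me falsely tighter binding and distort the schedules.

I need a drug-free time course, then both treatments with and without EGF. I'll divide calmodulin by precipitated KSR1, set resting vehicle to 1, and subtract resting from stimulated. If baselines match, with changes near −1 for vehicle and 0 for drug, I'll model inhibition of EGF-triggered release, for this line only.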